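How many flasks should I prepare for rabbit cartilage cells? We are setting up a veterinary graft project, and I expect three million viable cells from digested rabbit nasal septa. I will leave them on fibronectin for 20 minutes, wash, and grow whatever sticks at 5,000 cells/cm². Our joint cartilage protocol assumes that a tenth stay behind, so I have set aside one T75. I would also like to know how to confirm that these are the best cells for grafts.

Prepare for several flasks. With fresh human septal digests, about half the cells can stick, because fibronectin binding is not confined to progenitors. That does not establish a rabbit figure, but it makes borrowing one from joints risky.

Area equals viable input times attached fraction, divided by seeding density. At 10% you need 60 cm², whereas the upper human septal allowance of 70% requires 420 cm², or six T75s. Have those available for a pilot. Count the cells in the pooled supernatant and washes, subtract from the input, and confirm under the microscope, since lost cells otherwise count as attached.

To choose graft cells, grow attached, unattached and unsorted populations to the same passage. In human septal cultures, all three look alike in growth and standard stem cell markers, and attachment has shown no matrix benefit over leaving cells unsorted. Compare glycosaminoglycan in three-dimensional culture, adding collagens I and II and bone, fat and cartilage differentiation, where findings conflict. Evidence is thin and laboratories disagree, so repeat this with several rabbits.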